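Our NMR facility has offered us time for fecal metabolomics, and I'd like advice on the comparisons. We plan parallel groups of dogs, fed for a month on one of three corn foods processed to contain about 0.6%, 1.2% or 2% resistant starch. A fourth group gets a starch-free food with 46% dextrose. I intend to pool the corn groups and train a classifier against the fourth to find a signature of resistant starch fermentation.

Test the dextrose food in a few dogs before booking the spectrometer. At that level Beagles develop diarrhea, which seems to underlie their raised fecal pH, much lower short-chain fatty acids and altered microbiota. Your classifier could separate the groups perfectly by recognizing sick dogs.

Feed it for no more than two weeks, tracking stool score, fecal dry matter, intake and weight against the usual ration. Look for 3.5–4 on a scale running from liquid (1) to hard (5). Stop for repeated scores below 3 or declining intake and weight. In that event pregelatinized starch is a reasonable candidate, subject to its own pilot.

Expect subtler contrasts among the corn foods, since total fatty acids and microbiota stay similar over your range. Published results are mixed, however, so test for a dose response in your own spectra. Assay the finished foods, record tolerance throughout and compare every pair of groups.

Drop the pooled classifier, and look for metabolites that track assayed resistant starch across the foods your dogs tolerate.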